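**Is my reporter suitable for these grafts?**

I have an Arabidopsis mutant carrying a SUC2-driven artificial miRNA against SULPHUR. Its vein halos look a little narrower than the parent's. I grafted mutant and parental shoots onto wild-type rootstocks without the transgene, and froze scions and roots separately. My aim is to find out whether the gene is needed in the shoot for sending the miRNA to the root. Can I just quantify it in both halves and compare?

**Best answer**

Your receiving tissue is a rootstock, which means you are measuring long-distance phloem transport. SUC2 suits that purpose, so go ahead.

This reporter causes trouble when people read its halos as a pure measure of cell-to-cell spread. The RNA enters sieve elements, largely through primary plasmodesmata, and unloads in young leaves, which can conceal faulty secondary plasmodesmata. An epidermal ATML1 driver is the better choice for finding those faults. In your experiment, phloem delivery is the very thing you want to measure, so there is no reason to rebuild anything.

1. Check your records and exclude grafts with failed unions or adventitious roots from the scion. Such roots carry the transgene and make their own amiRNA.
2. Use plants matched for age, time since grafting and reporter zygosity. Treat independent grafts, or independent pools, as replicates.
3. Quantify the mature amiRNA in each scion and its rootstock by northern blot or stem-loop RT-qPCR, normalising to a stable reference RNA. Include nontransgenic roots to establish background.
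4. Divide rootstock abundance by scion abundance for each replicate. This accounts for a shoot that simply has less RNA to send.
5. Compare mutant and parental ratios and report the uncertainty. If mutant scions contain less amiRNA, a hemizygous reporter or a biogenesis mutant makes a helpful additional control, because supply can fall substantially with little change in the ratio.

A reliably lower ratio supports a role for the gene in delivery from shoot to root, although it does not identify the affected step. Lower abundance in both halves with a similar ratio points to reduced supply.

Keep your conclusion to the route you tested. Normal transmission would tell you that the RNA still reaches the root, while leaving movement between leaf cell layers an open question.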